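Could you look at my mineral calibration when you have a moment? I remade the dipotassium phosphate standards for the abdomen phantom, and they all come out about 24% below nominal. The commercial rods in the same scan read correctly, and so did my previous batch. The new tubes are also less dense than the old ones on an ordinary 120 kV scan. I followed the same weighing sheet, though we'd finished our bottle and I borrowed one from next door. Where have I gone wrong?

The borrowed bottle is almost certainly dipotassium phosphate trihydrate, while your weighing sheet assumes the anhydrous salt. Their molecular weights are 228.2 and 174.2, so the same mass gives you only 76.3% as much phosphate salt, a shortfall of 23.7%. That matches your result, and the correct rods and lower 120 kV values both point to the solutions being weak.

Check the label for "trihydrate" or the molecular weight. If that's it, multiply every mass on your sheet by 1.31 and remake them. For 100 ml of the 50, 100 and 200 mg/ml standards, you'd need 6.55, 13.10 and 26.20 g. Dissolve the salt in less than the final volume, let it reach room temperature, and then make up to the mark, because the salt and its water add volume.

You can also keep the tubes you've made. Once the label confirms it, relabel them at 0.763 times nominal, so that the 200 becomes 153 mg/ml. They're perfectly good standards, and you may only need one stronger tube to restore the top of your range.

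If the label says anhydrous, the powder may have absorbed moisture, since it's very hygroscopic, though this much would usually leave it visibly caked or wet. Dry a weighed gram or two at about 130 °C to constant mass, and the fraction lost gives you the correction. Check also that it says dibasic, because monobasic potassium phosphate has less potassium per gram and would read low too. A pH strip separates them, at about 9 for dibasic and 4 to 4.5 for monobasic. If it's monobasic, or you can't establish what it is, start again with a fresh anhydrous bottle.

Scan one corrected tube beside its old counterpart before making the whole set, and expect agreement within a few percent. Adding the salt form and molecular weight to the weighing sheet will save the next person the same trouble.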